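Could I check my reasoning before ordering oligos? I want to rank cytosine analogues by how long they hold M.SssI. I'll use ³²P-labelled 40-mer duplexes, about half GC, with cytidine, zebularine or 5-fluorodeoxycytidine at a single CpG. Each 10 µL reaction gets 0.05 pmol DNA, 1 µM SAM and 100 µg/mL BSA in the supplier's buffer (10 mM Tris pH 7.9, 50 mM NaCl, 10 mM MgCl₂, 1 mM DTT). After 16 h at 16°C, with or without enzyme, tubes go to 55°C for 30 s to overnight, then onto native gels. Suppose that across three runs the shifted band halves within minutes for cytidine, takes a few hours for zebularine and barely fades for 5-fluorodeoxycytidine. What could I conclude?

Let's imagine our ranking proves wrong although the no-enzyme lanes looked fine. What could they miss? The duplex might melt at 55°C and reanneal before loading, so that we were really timing strand separation. But a half-GC 40-mer at 5 nM in 10 mM magnesium should melt at roughly 70–75°C. One analogue costs a few degrees at most, and we would need to lose about fifteen. That explanation is very unlikely.

Next, could released enzyme rebind and inflate the lifetimes, since we have no cold competitor? Free M.SssI is heat-labile and should soon be inactivated at 55°C, and the rapid loss with cytidine shows that ordinary rebinding doesn't sustain a band. We should remember, though, that cytidine will probably be methylated during the 16 hours, so that lane mostly reports enzyme on product.

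So we can conclude that complex persistence at 55°C ranks 5-fluorodeoxycytidine above zebularine above cytidine. That fits an essentially irreversible adduct after methyl transfer for the first, a slowly reversible adduct for the second and normal turnover for the third. The half-lives apply to these heated conditions, and native gels alone don't prove covalency, but the ranking is sound. Let's order the oligos.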